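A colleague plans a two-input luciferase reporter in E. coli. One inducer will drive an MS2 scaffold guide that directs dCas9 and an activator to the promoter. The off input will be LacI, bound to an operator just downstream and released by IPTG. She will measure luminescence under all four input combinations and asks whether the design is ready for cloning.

The concern in similar circuits is that a plain sgRNA sharing dCas9 strongly weakens activation by a scaffold guide. There, you would put the same MS2 scaffold on both guides and, because results vary between labs, check activation with the repressing guide induced and uninduced, with and without its site.

Her repressor, however, is LacI, a protein that binds its operator without dCas9. There is no second guide to interfere and no scaffold to match. She should clone the circuit as drawn and measure her four conditions.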